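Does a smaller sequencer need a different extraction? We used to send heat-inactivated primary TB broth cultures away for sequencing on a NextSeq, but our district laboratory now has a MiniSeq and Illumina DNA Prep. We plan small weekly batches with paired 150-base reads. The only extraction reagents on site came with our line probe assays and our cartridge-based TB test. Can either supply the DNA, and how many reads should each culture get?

**Best answer:** Compatibility is settled at library preparation, so the same advice holds on either instrument. If your line probe kit is GenoLyse, try it. People dismiss it because tagmentation needs double strands and alkali denatures them, but purified extracts can perform much like CTAB DNA.

Wash and DNase-treat the inactivated cells, lyse with ten minutes at 95°C, and clear at 21,000 × g for ten minutes. Combine 190 µL of supernatant, 19 µL of 3 M sodium acetate and 1 mL of cold absolute ethanol. Leave for an hour at −20°C, spin for ten minutes at 4°C, rinse with 70% ethanol and dry. Redissolve in 20 µL of water and purify with an equal volume of AMPure XP.

Leave out the Xpert cartridge buffer. Its extracts can quantify well and still make no usable library, a failure that a mycobacterial PCR of around 600 bp can flag.

Budget about 22× median depth per million reads, counting each mate separately. Published experience is slight, so check library concentration, fragment size, mapping and depth on your own cultures, including weak ones.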